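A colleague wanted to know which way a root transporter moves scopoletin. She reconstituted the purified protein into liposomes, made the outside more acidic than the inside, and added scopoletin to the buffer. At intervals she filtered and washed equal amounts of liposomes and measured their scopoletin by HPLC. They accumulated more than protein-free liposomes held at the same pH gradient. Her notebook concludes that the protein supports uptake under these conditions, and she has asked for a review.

An assay for the parent compound tracks accumulation only as long as that compound stays chemically unchanged. Intact plant cells often attach sugars to coumarins and store the products. An exporter can then deplete the large conjugated pool even while the small free pool rises, making it look like an importer. In such cells, direction has to come from parent plus conjugates in both cells and medium.

This experiment used purified protein in liposomes. There are no glycosylating enzymes or sugar donors, so no conjugated pool can form, and the scopoletin measured represents all that was retained. A glycoside search or a β-glucosidase digest would add nothing.

Her usual comparison is therefore the right one. She should express scopoletin per amount of lipid, subtract the protein-free value at each time, and take the early slope as the protein-dependent uptake rate. The control accounts for passive entry and binding to lipid. Her conclusion stands: under this gradient, the protein promotes scopoletin uptake into the liposomes.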